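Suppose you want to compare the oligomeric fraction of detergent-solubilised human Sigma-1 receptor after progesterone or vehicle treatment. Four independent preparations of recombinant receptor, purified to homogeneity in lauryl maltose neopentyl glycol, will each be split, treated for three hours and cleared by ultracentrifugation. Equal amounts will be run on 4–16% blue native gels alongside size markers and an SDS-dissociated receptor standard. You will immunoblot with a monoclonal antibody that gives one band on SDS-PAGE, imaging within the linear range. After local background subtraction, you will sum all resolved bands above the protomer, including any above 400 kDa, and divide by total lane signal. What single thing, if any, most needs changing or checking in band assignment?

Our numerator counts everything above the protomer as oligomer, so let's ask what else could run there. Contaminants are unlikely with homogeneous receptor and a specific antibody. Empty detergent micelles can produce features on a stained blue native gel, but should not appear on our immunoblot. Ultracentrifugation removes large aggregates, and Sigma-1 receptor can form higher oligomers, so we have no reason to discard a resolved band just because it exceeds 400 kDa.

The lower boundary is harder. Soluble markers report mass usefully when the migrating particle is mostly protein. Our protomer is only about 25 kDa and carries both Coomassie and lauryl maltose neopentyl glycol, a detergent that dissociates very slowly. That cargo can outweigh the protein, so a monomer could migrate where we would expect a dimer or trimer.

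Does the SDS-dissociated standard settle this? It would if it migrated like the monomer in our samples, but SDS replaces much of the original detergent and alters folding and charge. The two may therefore not line up exactly, so how much precision do we need? We only have to recognise the bottom rung of the receptor ladder. The dissociated standard shows roughly where to look, and the succession of bands in the neighbouring lanes lets us allow for an offset. We are not reading subunit numbers from the soluble markers, and confusing a trimer with a tetramer changes nothing, because both enter the same sum. Each pair also comes from one preparation in the same detergent, so the same boundary serves for progesterone and vehicle.

Above that boundary, a resolved immunoreactive band has to be made of protein present in the tube. In a lysate, it might be an unrelated complex that the antibody recognises only when folded. Our samples contain only receptor and have been cleared of gross aggregates, so even the largest resolved bands represent soluble receptor assemblies.

Nothing in the band assignment needs changing. We sum all resolved bands above the protomer, including those above 400 kDa, and divide by total lane signal as planned.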